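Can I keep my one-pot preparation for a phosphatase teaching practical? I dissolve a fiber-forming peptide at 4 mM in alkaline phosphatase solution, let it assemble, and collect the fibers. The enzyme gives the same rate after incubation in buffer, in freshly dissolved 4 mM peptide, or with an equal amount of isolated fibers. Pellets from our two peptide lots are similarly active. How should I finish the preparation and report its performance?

Best answer: Yes, keep it. Growing fibers around an enzyme causes trouble when the unassembled peptide is an inhibitor. In that case, fresh powder can perform worse than stored, partly assembled powder, and you would make and purify the fibers before introducing enzyme. Your phosphatase, however, runs at its normal rate in freshly dissolved peptide at the working concentration. There is no monomer inhibition to avoid, so proceed as usual.

1. Measure the specific activity of the free enzyme in units per milligram, using the buffer and temperature that the class will use.
2. Combine a known amount of enzyme with 4 mM peptide and assemble for your usual time. Keep an equal amount of enzyme without peptide alongside it as the control.
3. Collect the fibers with your established spin, save the supernatant, and resuspend the pellet in a measured volume of fresh buffer.
4. Assay the pellet, supernatant, and control within the linear range. Include a fiber-only blank for light scattering. Measure supernatant protein too, correcting for any signal from the peptide.
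5. Calculate recovery by dividing total pellet activity by total control activity.
6. Calculate active loading as pellet activity divided by the product of free-enzyme specific activity and scaffold mass. This gives milligrams of active enzyme equivalent per milligram of scaffold.
7. Vary the enzyme amount at fixed peptide to find an economical load. At high loads, spin a sample for five minutes at 8,000 g. Sediment beyond that in a fiber-only sample suggests precipitation.
8. Wash with up to 300 mM salt and reassay to see whether activity stays with the fibers.
9. Repeat with both lots, and report recovery and active loading with their spread.

If the handout is going to claim better resistance to heat or proteases, test those properties separately, since immobilization does not guarantee either.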